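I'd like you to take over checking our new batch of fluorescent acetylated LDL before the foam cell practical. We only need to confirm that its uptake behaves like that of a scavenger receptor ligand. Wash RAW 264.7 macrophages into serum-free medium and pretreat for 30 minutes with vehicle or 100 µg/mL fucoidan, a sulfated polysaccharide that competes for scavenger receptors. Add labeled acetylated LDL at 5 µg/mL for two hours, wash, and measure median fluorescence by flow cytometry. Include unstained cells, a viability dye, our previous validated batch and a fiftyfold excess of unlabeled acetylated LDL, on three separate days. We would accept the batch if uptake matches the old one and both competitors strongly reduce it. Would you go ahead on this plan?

Let's see what has to happen to give us a high median fluorescence. The dye must be attached to the acetylated LDL, the particle must bind a macrophage, and the signal must stay with that cell through washing. So could a bad batch make the cells just as bright by another route?

Free dye could stain membranes directly, but a fiftyfold excess of unlabeled ligand and fucoidan would hardly both suppress that. Unlabeled lipoprotein might soak up some loose lipophilic dye, which makes your chemically unrelated competitor useful. Aggregates taken up nonspecifically should likewise resist competition or depart from the old batch. Poorly acetylated material would lean on the ordinary LDL receptor, and should give weaker uptake that acetylated LDL competes with poorly. Each of those faults would probably fail your existing criteria.

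Could the signal fall for a misleading reason? Fucoidan can affect macrophage signaling and is not specific to one receptor, but the exposure is short, the viability dye catches toxicity, and the unlabeled ligand provides separate evidence of saturable binding. You aren't trying to name the receptor anyway. Serum-free medium removes competing serum lipoproteins, and unstained cells establish the background.

The cytometer also cannot tell surface-bound particles from internalized ones. That would matter for measuring an internalization rate. Here I'm relying on the established biology that these cells rapidly internalize bound acetylated LDL at normal culture temperature, so after two hours much of the signal should be inside. It is hard to imagine a batch defect that preserves specific binding and total accumulation while preventing entry.

Finally, brighter labeling could offset somewhat weaker uptake and produce an accidental match. Even then, you would have a reagent giving the expected signal with the expected competition, which is what the practical needs. Running the validated batch alongside it on three days covers variation in the cells and instrument.

I'm confident this answers your question. Yes, I'll go ahead exactly as written and accept the batch on your criteria.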